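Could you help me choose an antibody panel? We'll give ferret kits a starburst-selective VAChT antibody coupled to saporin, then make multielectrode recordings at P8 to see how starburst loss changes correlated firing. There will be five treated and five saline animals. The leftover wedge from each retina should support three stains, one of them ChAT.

With so few stains, your choice decides which damage you can discover. It is tempting to spend them on the target's neighbors, but a toxin's victims depend on uptake and susceptibility in life, and neither proximity nor selective staining reliably predicts those.

In young ferrets, VAChT-saporin can wipe out most horizontal cells, a loss rivaling that of the starburst cells, while leaving most ganglion cells and apparently normal photoreceptors. This rests on little evidence and is unexplained, but an inner-retina panel would pass such a lesion as selective.

Make calretinin your second stain, since in ferret it labels A- and B-type horizontal cells plus some ganglion cells. Make Brn3a the third, and counterstain with DAPI to measure thickness. Take wedges from the same eccentricity and section them vertically. Tally horizontal cells on their own, at the outer border of the inner nuclear layer, because a pooled calretinin count can hide their disappearance.

For each class, calculate 1 − (treated density / control density). Judge the size of the loss, as nonsignificance with five animals doesn't demonstrate sparing. Hold back a few sections for confirmation with calbindin, and if horizontal cells are depleted, describe the firing changes as effects of the treatment.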